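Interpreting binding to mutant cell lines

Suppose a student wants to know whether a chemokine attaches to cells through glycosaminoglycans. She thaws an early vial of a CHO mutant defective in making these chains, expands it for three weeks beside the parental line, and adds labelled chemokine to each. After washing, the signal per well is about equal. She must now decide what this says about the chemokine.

The comparison is inconclusive until she verifies the mutant. Even early vials can harbour cells that make heparan sulfate, and three weeks may let them dominate. When a fraction f binds like the parent,

observed mean difference = (1 − f) × true difference.

Thus, at f = 0.9, nine tenths of the effect disappears. She should stain both lines for heparan sulfate on the assay day and examine flow cytometry histograms, requiring a positive parent and a uniformly negative mutant. A mixed culture must be subcloned, and binding measured again on a clone that stains negative.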